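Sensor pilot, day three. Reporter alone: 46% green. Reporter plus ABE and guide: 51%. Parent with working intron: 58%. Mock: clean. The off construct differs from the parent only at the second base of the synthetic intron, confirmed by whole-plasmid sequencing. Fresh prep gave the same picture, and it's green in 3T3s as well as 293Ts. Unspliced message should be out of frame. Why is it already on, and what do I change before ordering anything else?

The message is probably still spliced. With consensus flanks, one change to either donor base usually leaves a plasmid reporter on, probably because U1 still pairs and copy number is high. Turning it off takes two hits: both donor bases, or one plus a flank.

1. Check the second base and the flanks (consensus is G before the donor, AAGT or GAGT after). If the flanks are weak, suspect a nearby cryptic donor that preserves the frame.

2. Run RT-PCR across the intron on DNase-treated RNA from parent and off constructs, with a no-RT control, and sequence the bands. A normal junction means the mutant donor works. A shifted one identifies a cryptic donor to remove. If there is only unspliced message, recheck the frame and look for a downstream start codon.

3. Rebuild with AC as the donor and consensus flanks. The ABE converts it to GC, which splices, so you needn't restore GT. Before ordering primers, check that a PAM puts that A at protospacer positions 4 to 7, and consider bystander adenines in the donor and exon.

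4. Test AC and GC without editor beside the parent, with less DNA and a transfection marker. AC should be dark and GC green. Compare median intensity too, because percent green exaggerates leak at high copy number.

If it still leaks, switch to a premature stop in GFP that the ABE converts to tryptophan.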